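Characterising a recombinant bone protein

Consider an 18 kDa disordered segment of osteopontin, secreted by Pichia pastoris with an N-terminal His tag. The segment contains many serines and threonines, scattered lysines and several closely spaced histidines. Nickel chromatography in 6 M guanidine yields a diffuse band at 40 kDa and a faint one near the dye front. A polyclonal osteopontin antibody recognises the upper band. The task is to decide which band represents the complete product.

An O-mannosylated fragment can migrate well above the calculated mass of its intact parent. The 40 kDa position therefore says little about chain length. Nor does purification establish that the tag survives, since tagless fragments can be retained in guanidine. Neighbouring native histidines are the probable reason, an inference that mutating them would test.

Here, a yapsin protease could cut after a lysine, leaving a short tagged piece at the dye front and a glycosylated, histidine-bearing piece above. Treat this as a leading candidate.

First probe with anti-His, ideally alongside a C-terminally tagged version. An upper band displaying only the C-terminal tag suggests loss of the N-terminus. Then identify the start of both bands by Edman degradation, allowing for mixtures. If a start lay 100 residues from the construct's end, that band would hold at most about 100 × 110 Da, or 11 kDa, of polypeptide. Check for sugar by periodic acid–Schiff staining and α-mannosidase digestion, but do not read length from the digested band, as removal may be incomplete. Neither band qualifies as complete without evidence for both termini.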